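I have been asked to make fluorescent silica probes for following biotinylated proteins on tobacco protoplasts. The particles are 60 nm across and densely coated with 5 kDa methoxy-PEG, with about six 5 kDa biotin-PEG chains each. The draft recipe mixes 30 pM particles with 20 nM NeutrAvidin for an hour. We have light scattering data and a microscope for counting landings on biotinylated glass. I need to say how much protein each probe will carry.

Ordinarily I would see a hundredfold excess over biotin and write down six proteins per particle, but that assumes the protein can reach the biotin. My tethers are no longer than the dense coating around them, so their ends are probably buried among neighbouring chains. For streptavidin, this can lower the association constant k from about 10⁷ to 10²–10³ M⁻¹s⁻¹.

Occupancy follows f = 1 − exp(−kCt), where C is the absolute protein concentration and t is time. At 20 nM for 3,600 seconds, I would fill roughly 1–7% of sites and leave most probes empty. Light scattering could look perfect anyway.

Here is what I will do.

1. I will remake the coating with 3 kDa methoxy-PEG, keeping the 5 kDa tether so that biotin protrudes. This matters most. If the coating cannot change, I will start with micromolar protein.
2. I will add particles slowly to stirred NeutrAvidin at 20, 200 and 2,000 nM. That order of addition limits aggregation.
3. I will use the protruding version at the highest concentration as my reference, provided its activity has plateaued.
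4. After washing and matching particle concentrations, I will measure initial landing rates on biotinylated glass and subtract a blocked control. Rates must be well below the transport limit, or different loadings will look alike.
5. I will calculate mean loading as m = N × (rate/reference rate), where the saturated loading N is at most six. The empty fraction is exp(−m), so a tenth of the reference rate would mean over half are empty.
6. For weak batches, I will extend the incubation to distinguish slow binding from permanently hidden sites.

These estimates assume that capture is proportional to protein count. The rate constants also rest on narrow evidence from streptavidin on gold, so my own titration must decide what holds for NeutrAvidin on silica.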